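Nanodisks, tiny patches of lipid belted with protein, can ferry a growth signal to mouse blood stem cells. I read that empty disks can raise cell numbers too, for unknown reasons, so a comparison with buffer flatters the cargo.

Bacterial genetics has something similar. A missing metabolic gene is put back and switched on with galactose, and the mutant recovers. Yet galactose alone can rescue it, probably by bypassing the block. Both comparisons remove the means of delivery along with the thing delivered.

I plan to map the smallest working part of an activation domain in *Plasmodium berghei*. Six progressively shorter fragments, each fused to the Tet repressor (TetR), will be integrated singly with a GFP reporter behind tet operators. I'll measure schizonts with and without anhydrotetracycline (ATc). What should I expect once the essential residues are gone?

My comparison also takes away more than I'm asking about, and whatever a vehicle does will be booked to its passenger. TetR is my disk, the fragment is my cargo, and ATc lifts both off the DNA. In this parasite TetR can drive such a reporter unaided, so I should expect that even dead fragments may give repressible fluorescence. I could end up calling a useless stub the minimal domain.

Unlike the inducing sugar, TetR can't be swapped out without rebuilding my assay, so I'll measure its share. I'll add a single-copy TetR-only line with the same locus, promoters and reporter, and check that protein levels are comparable. Each fragment's activity is its excess over that line without ATc. The shortest fragment that significantly exceeds it across independent experiments marks my boundary.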